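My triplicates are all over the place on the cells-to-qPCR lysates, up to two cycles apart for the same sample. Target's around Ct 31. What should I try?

My best bet is that the lysate is uneven or partly inhibitory, so try mixing it better and adding less. I'm assuming these are replicate reactions from one lysate. After lysis and any stop step, pipette up and down ten times, spin briefly and draw from above the debris. Keep lysate to about 10% of the reaction. If it's stringy, use fewer cells and include the DNase step if your kit has one. A cold PBS wash, fully removed before lysis, also limits carryover from the medium.

Pipetting is the next suspect, because detergent lysates foam and cling to tips. Make one mix containing the template for all three wells, with 10% extra, then split it, seal firmly and spin the plate.

Low copy number is the third possibility. Sampling noise rarely gives a two cycle spread at Ct 31, but it can if the assay is seeing only ten or so copies. In that case you need more template, ideally by scaling up the reaction and lysate together.

One plate should separate these. Run a troublesome lysate neat and diluted 1:4, for both your target and an abundant reference gene, alongside purified RNA diluted to about Ct 31. The dilution should cost two cycles, so a clearly smaller shift in the reference means inhibition. If both genes scatter in lysate while the purified RNA is tight, blame the lysate. If everything scatters, look at pipetting and sealing. If only the target scatters and dilution makes it worse, you're short of copies. Check the baselines too, and the melt curves if you use SYBR, since primer dimers can distort late Cts.

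If your triplicates are separate culture wells, normalise each to its reference gene first, as cell loss during washing could explain the spread. Aim for technical replicates within about half a cycle, and if you can't get there, column purify the RNA and elute in a small volume.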